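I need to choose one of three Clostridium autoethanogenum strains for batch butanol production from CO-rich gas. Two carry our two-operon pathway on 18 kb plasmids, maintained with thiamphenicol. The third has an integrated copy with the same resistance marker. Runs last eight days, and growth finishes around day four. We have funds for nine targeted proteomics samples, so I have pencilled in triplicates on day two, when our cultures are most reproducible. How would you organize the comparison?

Spend the nine samples on triplicates taken as each strain enters stationary phase. Day two may give tidy numbers before the important differences appear. Plasmid expression can fall despite thiamphenicol while an integrated copy holds or rises, so an early tie can hide a later gap of roughly twofold. That change is part of the performance you are selecting for.

1. Pilot all three strains in the vessels you will use, recording optical density, pH and butanol. Find each plateau separately, since day four may not suit them all.
2. Give the comparison cultures the same pH regime and thiamphenicol exposure, including the integrant. Otherwise, the burden of the antibiotic could pass for a difference between constructs.
3. Sample when density levels off and before it declines. Maintain the gas supply so that starvation does not create the plateau.
4. Collect 15–50 mL per culture, toward the upper end if growth is thin. Chill, spin at 4,000 × g for 10 minutes at 4 °C, and freeze the pellets at −80 °C. Save the supernatants for butanol measurement.
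5. Use peptide standards to express every enzyme as nanograms per microgram of soluble protein. Total each operon as well as the pathway, so that one cannot mask the other. Include a native carbon-fixation enzyme as a benchmark without assuming it stays constant.
6. If more money becomes available, add early exponential samples and calculate retention as late abundance divided by early abundance. Values clearly below one mean fading. Your nine late samples alone cannot separate fading from expression that was always weak.
7. Test low expressers for plasmid loss or deletions. If you later integrate either plasmid design, compare it again afterward.

The evidence linking late expression to output is thin and correlative. Finish the eight-day runs, and let final butanol titers settle any disagreement.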